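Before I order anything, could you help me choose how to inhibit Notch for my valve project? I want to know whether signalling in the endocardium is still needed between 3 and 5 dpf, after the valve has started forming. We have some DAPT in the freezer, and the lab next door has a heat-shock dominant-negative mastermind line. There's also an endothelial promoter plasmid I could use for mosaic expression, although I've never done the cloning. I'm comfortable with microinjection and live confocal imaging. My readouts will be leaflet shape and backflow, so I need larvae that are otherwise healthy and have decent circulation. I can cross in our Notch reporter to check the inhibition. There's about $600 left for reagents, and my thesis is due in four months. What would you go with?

I'd borrow the heat-shock dominant-negative mastermind line. It leaves early valve formation untouched, costs little and gives results within weeks. It acts throughout the fish, so it tests when Notch is needed, with reporter loss supporting, but not proving, an endocardial role.

- Cross it to your reporter now. Start with 38°C for 45 to 60 minutes at 72 hpf, repeated every 12 hours, using heat-shocked noncarrier siblings as controls.
- Confirm inhibition by in situ or HCR for the reporter transcript, since GFP can linger for over a day. I'd spend the money here.
- Score leaflets and backflow blind in 15 to 20 larvae per group across three clutches, several hours after a shock.
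- Record heart rate, contraction and oedema, because poor flow itself alters valves. If health suffers, treat days 3 to 4 and 4 to 5 separately.

Use DAPT as an independent check or fallback, piloting 25 to 100 micromolar, refreshed daily, with matched DMSO controls.

I'd skip the plasmid as it stands, because it would inhibit Notch before your window, and scattered cells may not change backflow. If your committee requires tissue specificity and an endothelial Cre line is available, an injected heat-shock construct with a floxed stop cassette is a reasonable extension once the main result is secure.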